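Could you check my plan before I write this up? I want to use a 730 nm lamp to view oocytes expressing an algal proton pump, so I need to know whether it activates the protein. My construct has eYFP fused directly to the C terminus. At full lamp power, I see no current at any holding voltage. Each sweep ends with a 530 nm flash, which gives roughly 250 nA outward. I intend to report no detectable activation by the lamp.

The usual approach is to read a flat trace as inactivity, which can mislead when a C-terminal tag has disabled the rhodopsin. A fusion that never responds needs retesting both untagged and with an N-terminal leader plus the Kir2.1 trafficking signal before the tag. Your green flash, however, drives 250 nA in the same sweep, so the fusion is functional and at the surface. Go ahead with your construct and your conclusion. Show both responses together, state the lamp intensity and recording noise, and report no detectable photocurrent at 730 nm.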